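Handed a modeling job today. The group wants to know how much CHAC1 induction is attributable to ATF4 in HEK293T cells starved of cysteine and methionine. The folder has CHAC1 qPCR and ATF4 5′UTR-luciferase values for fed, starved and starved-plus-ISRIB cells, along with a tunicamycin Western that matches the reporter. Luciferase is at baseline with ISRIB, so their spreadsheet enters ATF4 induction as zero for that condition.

I can't use that zero yet. Starvation barely stretches this reporter's range, and ISRIB can erase its response while ATF4 protein stays partly elevated. The tunicamycin match only vouches for ER stress. A false zero would make me credit leftover ATF4's effects to another regulator.

I need ATF4 blots from all three conditions, timed with the luciferase and qPCR. For both ATF4 readouts, I'll compute the fraction blocked, (starved − treated)/(starved − fed), checking that the denominator clears the noise. The blot value goes into the model. Until then, I can't apportion CHAC1 induction.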